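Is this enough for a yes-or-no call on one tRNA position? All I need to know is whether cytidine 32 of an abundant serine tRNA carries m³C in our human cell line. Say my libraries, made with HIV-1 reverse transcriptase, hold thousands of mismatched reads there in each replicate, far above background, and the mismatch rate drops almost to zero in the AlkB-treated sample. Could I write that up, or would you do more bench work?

That would be enough. Enzyme choice matters when informative reads are scarce, because on synthetic m³C RNA the HIV reaction stops more often than ProtoScript II, leaving fewer reads that can show a mismatch. You would already have thousands, reproducible and removed by demethylation, at an established m³C position. Extra read-through could not change your answer.

Give the non-C calls divided by coverage for both treated and untreated samples, without presenting either as the percentage of molecules methylated. Keep your libraries and report that the site carries m³C.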